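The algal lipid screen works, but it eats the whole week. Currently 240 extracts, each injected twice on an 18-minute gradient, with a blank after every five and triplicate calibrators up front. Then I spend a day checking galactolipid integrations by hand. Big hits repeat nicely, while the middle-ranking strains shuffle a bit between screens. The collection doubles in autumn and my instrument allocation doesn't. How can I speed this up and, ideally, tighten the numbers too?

Drop the duplicate injections first. They only average out injection and detector noise, which is usually smaller than culture and extraction variation. Confirm with your existing data: if first injections alone give essentially the same ranking, the second adds little.

You currently run about 580 injections, or 173 hours, before calibrators. With 480 extracts injected once, a pooled QC every ten and a blank every twenty-four, you would run about 550, so the doubled collection fits. Check that your present blanks show negligible carryover before thinning them. Replace the triplicate calibrators with one six-point series per 96-well plate and one at the end, which still fits.

For tighter numbers, randomise strains across plates and run order, and add MGDG and DGDG internal standards before extraction. Calibration can drift over a week even with labelled standards, though galactolipids may prove stable, so plot slopes and QCs against injection time. If they move, quantify against the nearest curve or correct drift against the QC. Harvest at a matched growth stage and time of day, normalise to biomass, and grow a reference strain in every batch. Some middle ranks will always shuffle because those strains barely differ, so save repeats for fresh cultures near your selection cutoff.

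To recover the integration day, use Skyline or your vendor software with fixed retention windows, reviewing only hits and peaks flagged for, say, a 0.1 minute shift or a 30% internal standard deviation. Tune those flags against a screen you've already checked.

If you need further capacity, try an 8 to 10 minute gradient, comparing thirty varied extracts on both methods before switching.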